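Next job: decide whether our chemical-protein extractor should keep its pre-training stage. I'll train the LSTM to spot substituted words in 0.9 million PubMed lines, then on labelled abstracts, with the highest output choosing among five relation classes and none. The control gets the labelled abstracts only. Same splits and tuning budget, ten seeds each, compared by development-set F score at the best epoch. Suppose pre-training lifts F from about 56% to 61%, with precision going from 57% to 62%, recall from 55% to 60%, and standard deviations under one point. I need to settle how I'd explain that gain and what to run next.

Spotting a substituted word forces the LSTM to learn which words fit which contexts, so it picks up biomedical vocabulary and sentence structure before seeing any relation labels. The control must learn all of that from a much smaller labelled set. Better starting representations are therefore the natural explanation for the gain. Precision and recall both rise by five points, which indicates better discrimination, since simply choosing "none" less often would usually trade one for the other.

Picking the best development epoch flatters the scores a little, but both arms get that advantage and the same tuning budget, so it is very unlikely to explain five points. Seed noise cannot either, because the standard error of the difference is below about 0.45 points.

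I'll keep pre-training. Next I'll freeze both configurations and score them once on the held-out test set for the reportable figures. Then I'll transfer only the pre-trained embeddings, with fresh LSTM weights, to see how much of the gain comes from word knowledge and how much from learned context.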